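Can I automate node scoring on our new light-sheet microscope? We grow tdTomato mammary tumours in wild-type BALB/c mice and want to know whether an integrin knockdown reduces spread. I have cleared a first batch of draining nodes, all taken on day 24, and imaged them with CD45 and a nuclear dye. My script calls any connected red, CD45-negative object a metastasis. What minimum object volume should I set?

**Best answer:** No volume cutoff will work. In immunocompetent mice, tumour-derived tdTomato collects on follicular dendritic cells whether or not the cancer has spread. They form large, connected, CD45-negative networks, so your script will accept them and make the groups look more alike.

Add CD21/35 to reveal the networks and IgD to outline follicles, using cryosections if antibodies penetrate poorly. Discard red signal tracing CD21/35-bright meshwork, and count only intact, nucleated, reporter-filled cells lacking both markers. Harvest future nodes at matched primary tumour sizes, since a fixed day mixes growth with spread.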